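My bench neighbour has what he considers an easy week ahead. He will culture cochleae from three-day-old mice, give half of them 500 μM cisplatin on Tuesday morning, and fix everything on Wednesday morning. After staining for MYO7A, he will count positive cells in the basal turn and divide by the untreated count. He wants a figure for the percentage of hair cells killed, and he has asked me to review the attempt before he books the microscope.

He should count hair cells by phalloidin and intact nuclei, whether or not they stain for MYO7A. In neonatal mouse cochlear explants, a day in 500 μM cisplatin leaves MYO7A barely detectable while nearly all basal hair cells remain. Their nuclei look normal, they lack cleaved caspase-3, and their staining returns almost fully after a day without drug. His calculation would therefore report massive killing in an epithelium that still has its hair cells. The signal probably fades because cisplatin suppresses protein synthesis and MYO7A is not replaced, but the structural count works whatever the cause.

His cultures and timetable can stay as they are. He needs to add 0.25 μM phalloidin to the secondary antibody step, counterstain with Hoechst and collect confocal stacks. Each cell with a phalloidin-defined hair cell profile and an intact nucleus counts as present.

I recommend that he score 100 μm of basal turn in at least four organs per group, and report percentage loss as 100 × (1 − treated structural count / control structural count).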